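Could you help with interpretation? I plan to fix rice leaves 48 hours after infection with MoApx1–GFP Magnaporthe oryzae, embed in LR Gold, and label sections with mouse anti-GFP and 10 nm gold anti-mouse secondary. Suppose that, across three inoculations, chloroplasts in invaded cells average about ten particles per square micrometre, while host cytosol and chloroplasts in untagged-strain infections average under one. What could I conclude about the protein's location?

My first question is whether chloroplasts could simply attract the antibodies or gold. Dense, fixed organelles can give background labelling, and infection might change their stickiness. But the untagged-strain infections provide infected chloroplasts exposed to the same fixation, resin and antibodies, and those average under one particle per square micrometre. To explain the result, nonspecific binding would have to rise more than tenfold only with the tagged strain, across three inoculations. Provided the control chloroplasts also come from invaded cells at a similar stage, I find that unlikely. The low cytosolic count also argues against a general scatter of gold over the tagged sections.

Next I ask what the antibody actually detects. It recognizes GFP, so a cleaved tag could in principle be counted as MoApx1. However, free GFP has no chloroplast-targeting sequence and normally stays in the cytosol and nucleus of plant cells. It would have to become strongly concentrated in chloroplasts on its own to give this pattern, which is a poor explanation. An anti-GFP immunoblot would help establish that the fusion remains full length, but I don't think the localization hinges on it.

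I would conclude that MoApx1–GFP made by the fungus enters invaded rice cells and accumulates in their chloroplasts by 48 hours, with labelling more than ten times that of host cytosol or control chloroplasts. The antibody and gold complex places a particle within roughly 20 to 30 nm of its target, so particles distributed over chloroplast interiors would support a location inside the organelle. That supports chloroplast targeting of MoApx1, as reported by the tagged protein, although these counts alone don't establish its import route, its precise subcompartment or its function there.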